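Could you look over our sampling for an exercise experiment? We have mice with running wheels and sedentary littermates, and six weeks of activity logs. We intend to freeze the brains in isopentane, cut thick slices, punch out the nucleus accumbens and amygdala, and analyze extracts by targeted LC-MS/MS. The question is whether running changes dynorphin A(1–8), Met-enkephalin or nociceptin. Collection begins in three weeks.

A peptide peak in an extract represents what the living tissue contained, altered by everything enzymes did between death and extraction. Peptidases cut until the brain is frozen, and they can resume whenever a slice or punch warms before they are denatured. Chromatography cannot undo this, so your frozen punches could report handling as much as exercise.

The most valuable change is to denature the enzymes in the fresh brain, before any freezing or punching.

1. Set up a conductive heat stabilizer beside the dissection area and let it reach 95 °C.
2. Decapitate the mouse and transfer its brain, uncut and unfrozen, to the sample holder.
3. Draw the vacuum and begin heating no later than one minute after decapitation. Use identical timing for runners and controls.
4. Use the fresh-tissue program that preserves structure, because you need landmarks for punching. Run it to the end so that deep nuclei are treated. The instrument's setting accounts for thickness.
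5. Freeze the brain, keep it at −80 °C, and then slice, punch and extract. Allow for slight top-to-bottom compression when consulting your atlas.

Before using the cohort, process spare mice by this route and by your original one. Add dynorphin A(2–8) to your target list and divide its peak area by that of dynorphin A(1–8), separately for accumbens and amygdala. Successful stabilization lowers the ratio through both a larger parent peak and a smaller fragment peak. Better recovery alone would tend to lift both.

In imaging, many intact peptides gain severalfold, and nociceptin may be undetectable without heat. Extracts should move in the same direction, but the size is not well established for your regions, so let the pilot set your expectations. If you cannot borrow a stabilizer, concentrate on abundant peptides, publish the ratios, and treat a missing nociceptin peak as inconclusive.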